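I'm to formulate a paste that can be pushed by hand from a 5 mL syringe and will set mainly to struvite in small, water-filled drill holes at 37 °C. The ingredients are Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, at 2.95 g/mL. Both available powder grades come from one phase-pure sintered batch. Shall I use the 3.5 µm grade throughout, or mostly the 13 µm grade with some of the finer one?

The first thing anyone would query is a difference in firing between the grades, but their common batch rules that out. What bothers me is my urge to pick the most heavily processed option just because it ought to react hardest. Where reactions compete, going to the limit can change which one wins. I remember that in the enzymatic synthesis of lactazole, a cyclic peptide, exhaustive dehydration before ring closure gives mostly an overdehydrated product, probably because slow sites get their chance.

That only tells me to look for a competitor. Mine is dittmarite, which gets by on one crystal water while struvite needs six. My paste brings no water with it, and a mass of fines probably slows the exchange with its surroundings through finer pores and quick surface hardening. I can't rely on the holes being small. The all-fine paste is known to convert no more magnesium and to make almost no struvite. It also needs the most force, so I would miss both goals.

I'll take the mixture, with 7.5 g coarse and 2.5 g fine in every 10 g of Mg3(PO4)2, and salt at 20% of total powder mass. That injects more easily than either grade, probably because better packing frees glycerol for flow. I'll compare its plateau force with coarse-only paste in our syringe, and refine the phases at three and seven days. Since fines cost struvite, I'll go below a quarter if the handling allows.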